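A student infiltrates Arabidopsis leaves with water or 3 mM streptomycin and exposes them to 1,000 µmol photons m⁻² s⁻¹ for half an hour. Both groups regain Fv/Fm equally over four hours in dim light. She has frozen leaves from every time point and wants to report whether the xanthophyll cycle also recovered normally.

**Does equal Fv/Fm settle it?**

No. Streptomycin can slow zeaxanthin epoxidation without causing extra photoinhibition.

**Doesn't nuclear encoding protect the epoxidase?**

It does not exclude indirect effects. Blocked photosystem II repair may be responsible, although this is unproven.

**What should she measure?**

She should quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) in both groups by HPLC and plot 100 × (Z + 0.5A)/(V + A + Z). A slower decline from similar peaks indicates reduced epoxidation. Evidence is sparse, so she needs enough replicates to detect roughly ten percentage points.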